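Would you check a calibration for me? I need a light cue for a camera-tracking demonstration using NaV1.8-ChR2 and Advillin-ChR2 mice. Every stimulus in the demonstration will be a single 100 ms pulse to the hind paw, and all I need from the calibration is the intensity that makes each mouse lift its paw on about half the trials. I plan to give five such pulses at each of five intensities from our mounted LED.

The usual pulse series falls short when it is used to claim that two lines process light alike, because these lines diverge under slow ramps, with Advillin-ChR2 mice varying widely between trials. Your calibration makes no such claim. You need a threshold for a 100 ms pulse, and you are measuring it with exactly that stimulus, so the ramp difference has no bearing on it, whatever its cause. Run the five pulses at five intensities, estimate each mouse's 50% point from its withdrawal fractions, and use that setting in the demonstration.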